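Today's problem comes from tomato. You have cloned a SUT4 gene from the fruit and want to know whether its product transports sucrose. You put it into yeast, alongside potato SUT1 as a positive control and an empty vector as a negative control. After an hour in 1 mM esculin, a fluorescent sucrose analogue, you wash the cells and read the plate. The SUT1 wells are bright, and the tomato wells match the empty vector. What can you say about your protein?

You can say very little so far, because a working SUT4 can look exactly like empty vector at 1 mM. That concentration suits high-affinity carriers such as your control, whose success cannot validate this negative.

The likely explanation is v/Vmax = S/(Km + S), where S is the substrate concentration. Suppose Km is 8 mM. Your protein runs at 11% of its maximum at 1 mM, and at 50% at 8 mM. If the maximum is also low, that 11% is lost in background.

So raise the esculin. Start at 8 mM in 25 mM phosphate or citrate buffer at pH 5, and run 1, 2 and 4 mM alongside. Check that it stays dissolved, and avoid high calcium, which inhibits uptake. Give every concentration its own empty-vector wells, since background can climb too.

Resuspend each pellet in 200 µL of solution and shake for 60 minutes at 30 °C. Spin at 1,300 × g for five minutes, then wash twice with 200 µL of buffer. Read at 367 nm excitation and 454 nm emission, and divide by OD600. Choose a concentration that separates the strains reproducibly, and only then tune the pH.

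Next, add 20 mM sucrose during uptake, with glucose and sorbitol as separate controls. Sucrose should lower the signal clearly more than either. Expect to lose perhaps half, since the competitor is in modest excess. Leave any mutants until the wild type passes.

These conditions suit potato SUT4, but the evidence is thin and other labs' results are mixed, so let your own series decide. More esculin is also unlikely to rescue a protein that misses the plasma membrane or rejects the analogue. If your wells stay at background, try radiolabelled sucrose before you call it inactive.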